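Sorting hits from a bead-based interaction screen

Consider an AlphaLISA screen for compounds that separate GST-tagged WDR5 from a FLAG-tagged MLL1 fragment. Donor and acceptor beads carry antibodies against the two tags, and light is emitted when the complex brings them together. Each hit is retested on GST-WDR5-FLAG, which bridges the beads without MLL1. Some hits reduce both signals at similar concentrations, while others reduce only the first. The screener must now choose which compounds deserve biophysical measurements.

Discarding the compounds active in both assays risks losing real ligands, because the bridging protein still contains WDR5. One binding event could lower both signals, perhaps by changing how the GST fusions associate, although this explanation is unproven.

Retain these hits until they have been tested on GST-FLAG alone. Titrate GST-WDR5-FLAG to match the primary signal, then use GST-FLAG at that concentration with identical beads and buffer. Collect dose responses in all three assays, calculating percent inhibition from the counts as 100 × (vehicle − compound) / (vehicle − background).

Compounds that inhibit GST-FLAG near their primary potency are rejected. Those that spare it but inhibit GST-WDR5-FLAG are candidate WDR5 binders. Those that spare both controls also continue, with their binding site unknown.

The candidate pattern rests on little evidence and can also arise from target aggregation or denaturation. Test both retained groups against GST-free WDR5 by SPR or thermophoresis. Follow with co-immunoprecipitation of the native complex, normalised to recovered bait, and a cellular activity assay.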